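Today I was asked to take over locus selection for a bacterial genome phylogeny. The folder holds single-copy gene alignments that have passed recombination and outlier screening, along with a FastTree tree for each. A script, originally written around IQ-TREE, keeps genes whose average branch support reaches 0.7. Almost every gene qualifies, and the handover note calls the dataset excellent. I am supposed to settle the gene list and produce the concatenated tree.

Before I call these genes informative, I need to ask what 0.7 was meant for. It was chosen for IQ-TREE's SH-aLRT, and these trees carry FastTree's SH-like supports, which are typically much higher. Sharing a 0–1 range does not make them equivalent. The filter may be doing almost nothing, where IQ-TREE might have dropped something like half the genes.

I cannot assume that size of gap, because the evidence comes mainly from close relatives. Rescoring a sample will show me how it looks here.

The simplest repair is to give each alignment one core and run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. I will take the mean over all internal branches, zeros included, divide by 100, and reapply 0.7. I should budget several times the FastTree runtime.

If that is unaffordable, I will find the FastTree cutoff that best mimics IQ-TREE on about 50 representative genes. That shortcut is untested, so I will verify it on others. My report will state the program, model, cutoff and fraction kept.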